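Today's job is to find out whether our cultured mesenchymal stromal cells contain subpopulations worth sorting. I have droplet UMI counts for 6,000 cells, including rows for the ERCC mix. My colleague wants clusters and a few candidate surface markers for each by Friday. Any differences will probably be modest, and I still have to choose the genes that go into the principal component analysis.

The clusters can only reflect the genes I let through. A noise curve fitted to ERCCs could discard the abundant markers we need, because droplet spike-ins can fluctuate far more than endogenous RNA. A curve fitted to our own genes would swallow biological signal. Endogenous technical noise is nearly Poisson given depth, so I can calculate it.

I will delete the spike-ins first, then total each cell's counts as N_i. For a gene with counts k_i across n cells, I need M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). Sampling alone gives V/M near one. Repeated Poisson(N_i × M) simulations will supply a cutoff at a 5% false discovery rate. The strongest genes go into clustering, provided they also exceed roughly 1 + 0.01 times their mean count.

Labs disagree on how well this baseline holds, so I will first confirm that faint genes sit near V = M on logarithmic axes. Lysis differences can add variance too, so we should confirm markers by staining before sorting.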